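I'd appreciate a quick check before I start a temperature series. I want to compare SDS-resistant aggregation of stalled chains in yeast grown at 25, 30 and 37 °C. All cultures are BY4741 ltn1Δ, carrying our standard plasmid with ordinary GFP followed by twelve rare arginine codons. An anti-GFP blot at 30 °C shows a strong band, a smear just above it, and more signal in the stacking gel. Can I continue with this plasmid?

Most people would simply run the series with the plasmid they already have, and here that is right.

Reporter choice becomes difficult when Ltn1 is active. The lysines must then be removed to spare stalled chains from degradation, and lysine-free GFP accumulates so poorly that aggregates may go unseen. That calls for a tolerant carrier such as Protein A ZZ, stalled on ribozyme-cleaved mRNA. Your strain lacks LTN1, so the chains persist with their lysines in place, and you have no reason to rebuild anything.

Grow the cultures to matching densities at your three temperatures. Clear the lysates at about 1,000 g for five minutes, because a 16,000 g spin would remove aggregates. Boil equal amounts of protein in SDS and transfer the gel with its stack attached. Measure the near-monomer smear of CAT-tailed chains separately from the slow aggregate signal, using independent cultures as replicates. Include a stop-codon control to track expression and an ltn1Δ rqc2Δ strain, in which both smears should vanish. Report the result as applying to cells without Ltn1.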